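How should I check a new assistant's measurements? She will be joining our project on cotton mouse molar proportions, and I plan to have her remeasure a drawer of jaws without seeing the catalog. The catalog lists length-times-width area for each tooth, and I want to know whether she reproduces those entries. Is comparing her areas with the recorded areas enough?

Yes, compare area with area, tooth by tooth. You would need a parallel length analysis if you were asking whether the third molar exceeds the inhibitory cascade's prediction, because in cotton mice it lies above by length and below by length-times-width area. Your question is whether two observers agree on one defined quantity, so no such verdict is involved. Plot each difference against the mean of the two readings, and examine the bias and scatter. Set your tolerance beforehand, and accept her areas if they meet it.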